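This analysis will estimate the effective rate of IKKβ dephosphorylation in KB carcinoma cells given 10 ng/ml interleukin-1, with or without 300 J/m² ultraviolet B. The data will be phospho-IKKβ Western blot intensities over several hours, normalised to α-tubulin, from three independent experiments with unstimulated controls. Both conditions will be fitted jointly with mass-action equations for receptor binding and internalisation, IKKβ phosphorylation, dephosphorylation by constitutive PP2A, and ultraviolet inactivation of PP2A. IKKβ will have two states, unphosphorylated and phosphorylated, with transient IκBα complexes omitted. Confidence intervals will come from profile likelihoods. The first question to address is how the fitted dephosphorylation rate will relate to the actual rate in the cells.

Phospho-IKKβ reflects a balance between receptor-driven phosphorylation and removal of phosphate by PP2A. As receptors internalise, the input fades and the falling signal carries information about dephosphorylation. The ultraviolet arm, where PP2A activity is progressively lost, helps separate that step from the decay of the input. Because a first-order rate depends on the shape of the curve, arbitrary blot units do not bias it.

Omitting IκBα complexes could distort that shape if they sheltered a large, changing share of the kinase for long periods. However, these complexes turn over in roughly seconds, while the signal decays over tens of minutes, and much of the IκBα is degraded early. Any brief protection is simply absorbed into the effective rate being sought, so two states are adequate.

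The fitted value will therefore be read as a fair estimate of the actual effective dephosphorylation rate, averaged over the cell population, with its precision given by the profile likelihood interval. It will be reported with the corresponding half-life, ln 2 divided by the rate.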